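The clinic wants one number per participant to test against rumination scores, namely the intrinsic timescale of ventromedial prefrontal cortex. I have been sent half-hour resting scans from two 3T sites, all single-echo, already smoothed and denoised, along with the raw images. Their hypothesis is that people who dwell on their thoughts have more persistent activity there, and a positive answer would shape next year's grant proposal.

I can't touch the questionnaires until I know what this number measures. In this region, poor signal can masquerade as persistence, even after motion regression. If ruminators move or breathe differently, raw timescales might support the hypothesis for the wrong reason.

I'll fit each voxel's autocorrelation, through about 100 seconds, with A(t) = a·exp(−bt) + c and record ln[a/(0.1 − c)]/b, flagging any c ≥ 0.1. Dividing the mean before denoising by the temporal standard deviation gives me temporal signal-to-noise ratio (tSNR). The literature is inconsistent, so I'll plot the two to learn whether our noisier voxels really are slower.

Within each site, I'll regress tSNR out of the decay times, then correlate the sites' average residual maps. Using one regression per site preserves differences between people. If the maps agree, each person's median residual becomes their score, and I'll test the rumination link at each site separately. Pooling raw seconds would be unsafe, because acquisitions can differ about twofold. The proposal must also say that replication leaves anatomical artifacts possible.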